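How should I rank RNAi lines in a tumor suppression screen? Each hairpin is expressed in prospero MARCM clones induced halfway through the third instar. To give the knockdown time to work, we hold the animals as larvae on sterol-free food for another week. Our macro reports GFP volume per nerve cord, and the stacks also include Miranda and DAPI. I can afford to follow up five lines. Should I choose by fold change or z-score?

Change the measurement before choosing either. Under these conditions, many mutant neuroblasts enter a quiescent-like state and stop showing GFP, yet remain Miranda-positive. A hairpin that merely increases this fading could top your ranking.

Rerun the macro on Miranda across each whole cord, without a green mask. Count all cells in clusters of supernumerary neuroblasts, skipping the solitary normal ones located in matched controls. Rank by fold change in that count against your control hairpin. Report each line's GFP-positive share separately, because label loss may differ between lines and need not cancel on normalization.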